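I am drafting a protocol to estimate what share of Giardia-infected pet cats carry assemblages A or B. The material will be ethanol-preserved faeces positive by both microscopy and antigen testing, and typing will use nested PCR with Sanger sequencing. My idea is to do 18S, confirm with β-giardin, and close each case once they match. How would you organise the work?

Add glutamate dehydrogenase (GDH) for every sample, including those you would have closed. Two clean F results can come from a cat whose GDH sequence is B, so your stopping rule would understate the share.

Begin with 18S, using a fragment that includes the 5′ sites distinguishing F. Around nine in ten of your samples should amplify, but this locus can overlook about half the B found by the full panel. β-giardin is a weak safeguard, as it can miss some three-quarters of A and B, frequently by yielding nothing. These rates may shift with your protocols. GDH itself fails in most cats, yet still adds detections.

Where loci differ, repeat the reactions with blanks. One workable rule is to credit a cat with any assemblage seen at any locus. Before trusting negatives, test each assay in replicate on pure B and on B mixed with F, over several ratios and dilutions in faecal extract, again with blanks.

Tabulate the successful loci for each cat, and publish the share as "at least" that figure.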